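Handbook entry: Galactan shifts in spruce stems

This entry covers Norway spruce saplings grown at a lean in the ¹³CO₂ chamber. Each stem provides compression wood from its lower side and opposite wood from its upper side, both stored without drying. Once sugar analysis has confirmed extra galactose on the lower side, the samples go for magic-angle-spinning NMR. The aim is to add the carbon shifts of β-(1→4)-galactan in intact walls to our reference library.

Compression-wood galactan is relatively immobile and disordered even when never dried. Mobility selection therefore isolates it poorly, and INADEQUATE gives broad fragments overlapping cellulose.

1. Compare 1D cross-polarisation (CP) with direct polarisation at 2 s and 20 s delays, because this behaviour is established only in young pine. If sharp galactan lines are favoured at 2 s, use direct-polarisation INADEQUATE. Otherwise, continue.
2. Record 2D CP proton-driven spin diffusion (PDSD) with 30 ms mixing, which keeps transfer mostly within one residue.
3. Acquire and process opposite wood identically, since it supplies a galactan-poor background.
4. Slice both spectra at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose, because C4 is the most distinctive carbon.
5. Calculate compression slice − k × opposite slice to suppress shared signals. Initially, choose k to match cellulose at 89 ppm, then vary it and discard peaks that move.
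6. Require a full galactose pattern, since other polymers also differ between the tissues. Backbone C1 lies near 105 ppm, C2, C3 and C5 at 72–76 ppm, and C6 near 62 ppm.
7. Report shifts without amounts, because opposite wood also contains some galactan.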